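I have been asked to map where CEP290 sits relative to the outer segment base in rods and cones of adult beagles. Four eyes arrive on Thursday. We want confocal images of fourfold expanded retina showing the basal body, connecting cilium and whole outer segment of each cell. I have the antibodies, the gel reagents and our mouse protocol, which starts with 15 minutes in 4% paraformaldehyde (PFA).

That first step has to change. After 15 minutes, dog outer segments end up broken and unevenly swollen, probably because their membrane stacks are poorly stabilized. I will remove the cornea, lens and vitreous, then **fix each eyecup in 4% PFA for 3 hours and 2% PFA for 24 hours**. I instinctively worry about crosslinking, but this should still give fourfold expansion without displacing CEP290.

Only then will I cut 5 mm punches and peel off the pigment epithelium. Anchoring runs overnight at 37°C in 2% acrylamide and 1.4% formaldehyde. Next come 90 minutes in monomer without initiators, then gelation with initiators for 45 minutes on ice and 60 minutes at 37°C. I will keep the full SDS denaturation, 90 minutes at 95°C, before expanding and staining.

Tubulin can look normal beside a ruined outer segment, so I need rhodopsin and cone arrestin, compared with an unexpanded section. Separately, final gel diameter over initial diameter should be about 4.2. Nobody has established the shortest adequate fixation, so I won't trim it to finish early on Friday.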